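Anther culture is meant to turn immature pollen into embryos. I read that some eggplant lines make only shapeless tissue on the usual medium, yet form embryos on a dilute one with different hormones. Nobody knows which ingredient matters.

My other reading concerned the doughnut-shaped activity pattern of navigation neurons. Randomly sampled moments show it poorly in recordings but well in simple simulations, and choosing high-activity moments reverses that. Both times, apparent inability belongs to the setting.

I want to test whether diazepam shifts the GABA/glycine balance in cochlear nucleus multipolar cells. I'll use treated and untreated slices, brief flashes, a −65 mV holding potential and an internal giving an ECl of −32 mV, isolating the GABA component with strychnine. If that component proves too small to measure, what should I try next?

I'd be asking two receptors to perform under one condition, which can silence whichever it doesn't suit. Voltage is my culture medium or sampling rule. If GABA reverses near −65 mV, brighter flashes would help no more than plating extra anthers, and I might abandon a usable input.

GABA-A currents here can reverse 10–15 mV below glycine's, and around 30 mV below calculated ECl. Labs disagree and the reason is unsettled, so I'll check every cell. I'll step from −105 to +15 mV before and during strychnine, confirm block with gabazine, and correct the voltages for junction potential and series resistance. Then I'll recover glycine by subtraction and compare the two slope conductances at −60 mV.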